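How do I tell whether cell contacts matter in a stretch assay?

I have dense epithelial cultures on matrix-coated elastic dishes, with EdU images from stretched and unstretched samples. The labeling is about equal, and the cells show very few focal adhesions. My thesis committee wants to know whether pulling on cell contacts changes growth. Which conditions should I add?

Most people would try α-catenin knockdown alone, but there may be no net response to remove. Even with scarce focal adhesions, stretching can stimulate focal adhesion kinase (FAK), whose growth signal offsets junctional inhibition.

Compare stretched and unstretched dishes with a FAK inhibitor present two hours beforehand and throughout, alongside vehicle pairs. Run control and α-catenin knockdowns under that same inhibition. Look for a stretch-induced EdU decrease that requires α-catenin.

Reports are mixed, so check your own line's direction of response, and use phospho-FAK staining to verify both activation and blockade.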